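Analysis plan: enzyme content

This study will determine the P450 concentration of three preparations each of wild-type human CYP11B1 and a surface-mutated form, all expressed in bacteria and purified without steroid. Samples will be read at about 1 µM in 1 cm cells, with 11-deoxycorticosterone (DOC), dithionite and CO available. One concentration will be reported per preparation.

CO samples will omit DOC, since dithionite achieves only partial reduction of the DOC-saturated enzyme and the resulting concentration may be too small. They will instead receive 5 mM Cymal-5, dithionite and CO, in that order. This converts wild type completely, although mutant protein can yield some P420.

Absolute spectra must show a 448 nm peak without residual 392 nm or 420 nm peaks. Parallel ferric samples with 400 µM DOC will provide µM estimates as A393 / 0.096. We will report these unless the CO result both meets the spectral criteria and matches them.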